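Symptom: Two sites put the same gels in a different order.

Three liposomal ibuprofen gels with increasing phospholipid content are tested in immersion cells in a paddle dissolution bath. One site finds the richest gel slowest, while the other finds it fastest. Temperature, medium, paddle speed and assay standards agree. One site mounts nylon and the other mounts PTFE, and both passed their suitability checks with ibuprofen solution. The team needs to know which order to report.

The usual response is to repeat the solution check and trust whichever setup separates solution from gel more widely. This can select the faulty setup, because a membrane that interacts with liposomes widens that separation while passing free drug normally.

To resolve it, have one site run all three gels and a matched solution on both materials. Use equal pore sizes, presoaked discs and roughly six replicates. The richest gel is essential.

Record three things for each cell. The rate is the linear slope of sampling-corrected release per area against root time. The lag is the square of that line's horizontal intercept. Retention is the drug recovered by cutting up the disc and sonicating it in ethanol for 15 minutes.

Divide each gel's nylon rate by its PTFE rate and attach a confidence interval. A persisting reversal, or a ratio that drifts with lipid beyond scatter, implicates a membrane. Abandon one showing slower release together with extra lag and retention. Report the order from a material with short lags and little retention throughout, after checking the vessel medium for escaped lipid. No universal pass limits are established.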